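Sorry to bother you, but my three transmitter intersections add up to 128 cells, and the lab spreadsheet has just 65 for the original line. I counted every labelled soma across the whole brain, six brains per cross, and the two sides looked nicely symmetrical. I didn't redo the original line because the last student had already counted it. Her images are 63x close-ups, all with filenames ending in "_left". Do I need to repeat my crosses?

No, your crosses are very probably fine. The close-ups and the "_left" filenames strongly suggest that she counted one hemisphere, while you counted both. Doubling her 65 gives 130, which is very close to your 128, and the symmetry you saw makes doubling reasonable.

You can confirm this in an hour or so without any new flies:

1. Open two or three of her stacks and find the midline. Check that they cover only the left side and include all the clusters you counted, since a 63x field can miss outlying cells.
2. Count the somata for one of her brains. Getting about 65 from the left side alone shows that the spreadsheet figure hadn't already been doubled. Her notebook or a quick message could also settle this.
3. Count the same region in your own images. The three intersections should add up to about 64 on that side. Compare cluster by cluster if you can, because a matching total could hide a few cells that are counted twice and a few that are missed.

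If her 65 does turn out to cover both sides, stain about six brains of the original line and count them exactly as you did the intersections, using as similar a reporter as possible. Only if that also gives about 65 would I look into whether the intersections label extra cells or overlap with one another. A whole-brain image of the original line will be useful for your eventual figure anyway, but it needn't hold you up.

Once you've confirmed it, add "per hemisphere, left" to her spreadsheet entry and "whole brain" to yours, so that the next person doesn't get the same scare.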